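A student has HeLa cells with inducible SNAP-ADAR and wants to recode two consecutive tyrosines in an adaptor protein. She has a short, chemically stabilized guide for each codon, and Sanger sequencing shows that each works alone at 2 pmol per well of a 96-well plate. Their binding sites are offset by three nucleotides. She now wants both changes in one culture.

**1. Must she stagger the guides or order one covering both codons?**

Probably not. Both plans assume that a stabilized guide stays bound and excludes its neighbor. Stabilization protects against degradation without ensuring lasting occupancy. These guides appear to edit and leave, so each can act on the same transcript in turn.

**2. What should she do first?**

She should induce the editor 24 hours ahead, maintain induction, and reverse-transfect both existing guides in one mix. A reasonable start is 2 pmol each in 150 µL with 50,000 cells.

**3. How would she recognize real interference?**

Direct evidence is thin and brief binding is inferred, so she should compare the pair with each guide alone, equalizing total dose with a non-overlapping guide that also recruits the enzyme. She sequesters leftover guides with complementary DNA before reverse transcription, then calculates G/(A+G) from each site's peak heights. A loss with any partner suggests limiting enzyme or delivery and calls for dose titration. Only a loss specific to the overlapping pair justifies staggering or redesign.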